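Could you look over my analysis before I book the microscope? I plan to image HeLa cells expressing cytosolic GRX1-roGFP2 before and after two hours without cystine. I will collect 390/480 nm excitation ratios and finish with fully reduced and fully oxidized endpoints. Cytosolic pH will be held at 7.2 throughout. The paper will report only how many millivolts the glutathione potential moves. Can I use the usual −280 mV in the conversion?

Yes, go ahead. The choice of midpoint matters when you report absolute potentials or compare constructs. Purified GRX1-roGFP2 titrates roughly 10 mV more negative than free roGFP2, so the borrowed value could make absolute results too oxidizing, although whether the shift holds in cells is unsettled. You are subtracting two readings from one construct at one pH, so the midpoint cancels whatever its true value.

First, convert each ratio R to a degree of oxidation with OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Here Rred and Rox are your endpoint ratios, and k is oxidized divided by reduced intensity at 480 nm.

Next, calculate the change at 25 °C as ΔE = 12.85 × {ln[OxD₂/(1 − OxD₂)] − ln[OxD₁/(1 − OxD₁)]} mV, where 1 means before and 2 means after. At 37 °C, replace 12.85 with 13.36. The pH term drops out too.

Check that both readings lie within about 10–90% oxidation. Then keep −280 mV in your spreadsheet and report the change as planned.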